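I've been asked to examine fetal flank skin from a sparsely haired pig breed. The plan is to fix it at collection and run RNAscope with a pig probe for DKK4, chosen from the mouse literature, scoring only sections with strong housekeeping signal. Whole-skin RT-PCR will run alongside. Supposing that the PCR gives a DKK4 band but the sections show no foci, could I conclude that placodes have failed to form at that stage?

Most people would ask about degraded RNA, but the housekeeping requirement takes care of that. What bothers me more is inferring that a structure is missing from a label established in a different mammal. Species can build much the same organ while expressing somewhat different genes, and then normal tissue looks defective.

I would be blaming the breed for a blank that might be true of all pigs. Human fetal skin gives me grounds for that suspicion. Its placodes express other WNT targets, yet DKK4 is essentially undetectable in uncultured sections, even when RT-PCR is positive. Since the cause is unknown, I can't tell whether pigs will resemble humans or mice. My band would show only that some transcript exists.

So I couldn't draw that conclusion, and I need to design for a blank. I'll look for placodes independently, using morphology with EDAR and SHH on adjacent sections, and include a normally haired breed at the same stage. I'll also try the treatment that induces DKK4 in human explants: about 20 hours at 37°C with 250 ng/mL WNT3A and 500 ng/mL RSPO2, against vehicle. If it works in pig, it should give me a positive control for the probe. Stained explants beside blank, EDAR-positive native placodes would mean that placodes are present with DKK4 below detection. If the explants are blank too, I'll troubleshoot the probe and stimulation first.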